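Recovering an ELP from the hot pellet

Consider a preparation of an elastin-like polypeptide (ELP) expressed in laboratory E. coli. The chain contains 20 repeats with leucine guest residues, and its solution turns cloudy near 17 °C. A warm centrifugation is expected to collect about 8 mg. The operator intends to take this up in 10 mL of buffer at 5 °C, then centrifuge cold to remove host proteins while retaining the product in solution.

Cooling below the cloud point may not suffice. Short, hydrophobic ELPs can remain aggregated where longer ones dissolve, especially above roughly 0.4 mg/mL, and the cold spin then removes product. Keep warming brief and ice the pellet immediately. Resuspend it in more than 20 mL of ice-cold buffer, then bath sonicate on ice for an initial 30 minutes before centrifuging. Because laboratories differ in their findings, check a small trial spin by gel. If ELP remains in its pellet, add cold buffer to the batch and sonicate again.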